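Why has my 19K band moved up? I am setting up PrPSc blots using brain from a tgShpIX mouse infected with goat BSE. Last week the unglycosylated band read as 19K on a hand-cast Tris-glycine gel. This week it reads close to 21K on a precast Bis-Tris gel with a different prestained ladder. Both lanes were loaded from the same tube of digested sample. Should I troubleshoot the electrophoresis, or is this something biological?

Troubleshoot the electrophoresis. Apparent mass depends on the gel and buffer, and prestained ladders migrate differently in different systems. Together these can easily account for a couple of kilodaltons.

There is a biological effect that looks like yours. Goat BSE can give 21K in a minority of tgShpIX mice, even though another line with the same PrP may give only 19K. It appears as a difference between recipient animals. When it complicates an identification, you blot each brain and check whether transmission is less efficient in VRQ mice than in both ARQ and bovine PrP mice.

Your two lanes, however, came from one digest of one brain. Neither the animal nor the protease treatment varied, so the recipient cannot explain the shift.

Run the sample on the new gel between known 19K and 21K controls, with both ladders alongside. Use the manufacturer's ladder values for that buffer, and assign the type by alignment with the controls. If it matches the 19K control, record the new apparent size and carry on.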